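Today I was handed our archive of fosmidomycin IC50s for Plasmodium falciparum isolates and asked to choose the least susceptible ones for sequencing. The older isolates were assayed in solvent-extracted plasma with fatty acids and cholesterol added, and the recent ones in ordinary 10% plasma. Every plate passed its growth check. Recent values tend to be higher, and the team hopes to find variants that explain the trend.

If I simply rank these values, I may spend the sequencing budget on a change of medium. Parasites whose isoprenoid synthesis is inhibited can salvage prenols, and 10% plasma provides enough to protect them, with geranylgeraniol the likely contributor. Extraction should lower the IC50 around threefold. Fatty acids and cholesterol don't restore protection, and drug-free growth checks can't detect its loss.

Before choosing anything, I'll retest old and recent isolates together in whole and extracted portions of each donor's plasma. The extracted portions need dialysis, followed by 30 µM palmitate, 30 µM oleate and 6 µM cholesterol in the medium. Their dilutions should center on one third of the whole-plasma IC50. I'll average log[IC50(whole)/IC50(extracted)] across donors to estimate the medium's contribution. Just dividing recent values by three would be unsafe, because that factor is poorly established across strains.

Only isolates that remain less susceptible in matched medium will make my shortlist. Even then, I can't rule out salvage, since it persists in both extracted plasma and lipid-rich albumin. Nor will these values establish treatment failure.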